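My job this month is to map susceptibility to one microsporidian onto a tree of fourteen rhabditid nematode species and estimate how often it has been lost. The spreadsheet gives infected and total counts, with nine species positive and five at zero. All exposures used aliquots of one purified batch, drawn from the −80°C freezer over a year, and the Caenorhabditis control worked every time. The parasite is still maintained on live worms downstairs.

A zero depends on the condition of the spores as well as on the host. After frozen storage, a batch may still infect a permissive control yet fail in a barely susceptible species. Any of my five zeros could therefore create an evolutionary loss that never happened.

The tree must wait while I retest those five with unfrozen spores, purified, filtered, counted, and plated in one day. The nine positives stand.

I will run three independent preparations, each shared equally among species, with two strains each, an extra higher dose, and permissive and spore-free controls. I will look for meronts and spores after 72 hours at 23°C, rechecking negatives at 120 hours.

Anything newly infected gets coded as weakly susceptible. Remaining zeros mean no infection detected, with a 95% upper bound near 3/n for n animals and that inoculum. Only then will I count losses.

Little evidence underlies this worry, so I will also store some new spores and retest their weakest host at the same dose.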